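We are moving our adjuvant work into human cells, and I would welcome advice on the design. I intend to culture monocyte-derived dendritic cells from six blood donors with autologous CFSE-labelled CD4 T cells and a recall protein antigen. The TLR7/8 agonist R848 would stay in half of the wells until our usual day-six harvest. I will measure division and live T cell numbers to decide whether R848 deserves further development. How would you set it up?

Above all, test whether R848 lowers proliferation below antigen alone, with inhibitor arms alongside, before treating a poor response as a poor adjuvant. CpG1826 and CL097 suppress proliferation in mouse GM-CSF dendritic cell cultures with OT-II cells, and yet CpG works in mice. That effect is not established for R848 or human cells, so it is something to check for here.

1. For each donor, prepare antigen alone and antigen plus R848, keeping your usual cell numbers and no-antigen controls.
2. Distribute each across solvent, 40 μM L-NMMA, 10 μM indomethacin, and both. These inhibit nitric oxide (NO) synthase and cyclooxygenase respectively. The pair rescues best in the mouse cultures, but regard the doses as starting points for yours.
3. Add a fifth arm with graded amounts of an inducible NO synthase inhibitor. Seek a dose that gives background nitrite, leaves prostaglandin E2 (PGE2) high and spares antigen-only proliferation. Even for mouse cells, it is unresolved whether both pathways need blocking or L-NMMA is underdosed. If your cells make no detectable nitrite, it cannot guide this titration.
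4. At harvest, assay nitrite and PGE2 along with CFSE and live counts.
5. Compare R848 with antigen alone within each donor and arm, as inhibitors can shift the baseline. Report solvent and inhibitor results side by side.

If R848 does not suppress in solvent, leave the inhibitors out from then on. If it does, and the fifth arm restores most division while L-NMMA leaves residual nitrite, use complete NO blockade by itself. If only the two drugs together rescue well, continue with both. If nothing helps, this culture cannot settle R848's value.

Rescued proliferation is not a dependable measure of adjuvant strength either. Should R848 prove suppressive, keep it on your list and decide from antigen-specific T cell expansion in mice immunised without inhibitors.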